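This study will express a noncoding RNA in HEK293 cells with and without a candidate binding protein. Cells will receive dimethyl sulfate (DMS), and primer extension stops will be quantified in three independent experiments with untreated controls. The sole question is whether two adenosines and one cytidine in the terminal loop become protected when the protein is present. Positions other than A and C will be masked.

Masking matters when uridine bands bear on the question, because reproducible ones can mark pseudouridines in RNA from human cells. Results on this differ between labs, so anyone interpreting such bands should check them by carbodiimide (CMCT) mapping. Our endpoints are two adenosines and a cytidine, and the mask removes nothing they require.

We will subtract untreated signal, normalize the lanes, and compare each residue between conditions. With the mask in place, we will score a reproducible decrease of at least 1.5-fold as protection, without claiming direct contact.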